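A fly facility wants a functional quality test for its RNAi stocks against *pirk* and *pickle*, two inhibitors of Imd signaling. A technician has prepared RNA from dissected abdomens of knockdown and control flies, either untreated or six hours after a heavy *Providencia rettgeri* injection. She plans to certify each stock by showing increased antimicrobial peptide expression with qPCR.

A quick Diptericin assay could condemn working stocks. To see why, start with what qPCR reports:

2^(−ΔΔCt) = normalized expression in infected knockdowns ÷ normalized expression in infected controls.

This ratio exceeds one only if removing the inhibitor adds transcript, which implies two requirements.

First, the transcript must be able to rise further. Six hours into this infection, Diptericins can fail that requirement, possibly because induction is already maximal.

Second, the inhibitor must control the transcription being measured. Pirk acts near the receptor and restrains Imd generally, but Pickle represses transcription driven by Relish alone. A target sharing Toll input, as *Defensin* does here, can therefore reveal Pirk loss while hiding Pickle loss.

*Attacin D* meets both requirements, so calculate the ratio for it. This conclusion depends on the stimulus: after *Listeria*, for instance, *Defensin* relies on Imd alone.

Experience elsewhere is mixed, and partial knockdowns in dissected tissue may behave differently. Before rejecting stocks, verify that abdomens from a known *pirk* mutant give a ratio above one. Otherwise, change the target or weaken the challenge.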